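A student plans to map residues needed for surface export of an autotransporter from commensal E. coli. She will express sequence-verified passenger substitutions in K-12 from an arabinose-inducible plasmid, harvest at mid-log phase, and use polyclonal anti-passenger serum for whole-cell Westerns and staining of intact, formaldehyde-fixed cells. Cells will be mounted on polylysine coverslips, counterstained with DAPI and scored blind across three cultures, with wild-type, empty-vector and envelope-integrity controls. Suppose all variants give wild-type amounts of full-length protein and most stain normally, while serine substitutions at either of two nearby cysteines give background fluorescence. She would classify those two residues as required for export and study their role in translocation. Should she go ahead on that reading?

To produce fluorescence, the passenger must be made, cross both membranes, remain attached and present epitopes that the serum recognizes after fixation. Failure at any of these stages would give a dark cell.

Poor expression and wholesale degradation are unlikely because full-length protein is present at wild-type levels. Extensive shedding is also a weak explanation, since it should deplete the cell-associated band. The empty-vector and integrity controls address nonspecific staining and antibody entry, while DAPI shows that cells remained on the coverslip. The mutant protein is therefore probably still with the cells, but a whole-cell Western cannot say on which side of the outer membrane it lies.

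The identity of the residues matters here. Two nearby cysteines with the same phenotype suggest a disulfide, formed in the periplasm by DsbA. Removing it could stall export, but passengers generally cross in a largely unfolded state, so losing a cross-link need not obstruct them. The protein could instead reach the surface and adopt an altered or aggregated form that the serum binds poorly. A polyclonal serum makes complete loss of recognition less likely, especially if only a small loop changes. However, the Western demonstrates binding to denatured protein, whereas surface staining may depend mostly on antibodies against the native fold. Trapped protein and exported, misfolded protein could therefore give the same results.

There is a real, though uncertain, risk of mistaking a folding defect for an export defect. Before classifying the residues, she should add one test: treat intact, unfixed wild-type and mutant cells with proteinase K and blot for the passenger, using a periplasmic marker to confirm integrity and lysed cells to confirm digestibility. Protection only in intact mutant cells would support her reading with reasonable confidence. Loss of the full-length band would indicate surface exposure and make the export assignment unsafe.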